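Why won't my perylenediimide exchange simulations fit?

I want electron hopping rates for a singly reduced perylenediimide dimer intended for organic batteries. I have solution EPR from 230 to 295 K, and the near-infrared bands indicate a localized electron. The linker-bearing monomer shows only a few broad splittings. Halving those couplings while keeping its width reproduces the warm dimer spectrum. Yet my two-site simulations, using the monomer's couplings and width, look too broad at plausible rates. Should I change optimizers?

Best answer: Change the model first. Your monomer width probably contains unresolved proton couplings. Hopping narrows their contribution by up to √2, but your simulation holds it fixed. The successful halved-coupling fit does not clear those protons or prove fast exchange, because broadening from finite hopping can offset their narrowing.

Record frozen-solution ¹H ENDOR of both compounds and check that the spectra match. Use DFT couplings only once they reproduce the ENDOR, adjusting the division of spin between core and linker if necessary. Add the largest hidden isotropic couplings to your resolved ones, letting each nucleus couple only while the electron occupies its site.

Next, refit the monomer's residual width at each temperature using this model with negligible exchange. Keeping the old width would count protons twice. Fix the new widths and fit only k, taking as your uncertainty the rates that raise the root-mean-square deviation by 5%.

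This approach has had little testing, so fit with and without the added protons to see how far your rates move.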